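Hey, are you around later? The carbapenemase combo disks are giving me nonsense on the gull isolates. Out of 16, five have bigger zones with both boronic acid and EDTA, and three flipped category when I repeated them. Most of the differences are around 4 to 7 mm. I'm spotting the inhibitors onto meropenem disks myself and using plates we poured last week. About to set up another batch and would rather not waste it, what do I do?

Hold the full batch. My bet is disk variability, since 4 to 7 mm straddles the usual 5 mm cutoff. Do a small run first:

- Test KPC, MBL and negative controls plus two troublesome isolates in duplicate, from pure cultures at 0.5 McFarland.
- Spot 10 µL per disk (commonly 400 µg phenylboronic acid or 0.1 M EDTA) and dry for 30 minutes.
- Include inhibitor-only and solvent-only disks, since EDTA itself can inhibit growth.
- Compare your plates (4 mm deep, surface dry) with bought Mueller-Hinton.
- Add meropenem with cloxacillin, since boronic acid also inhibits AmpC.

If duplicates differ by over 2 mm on both agars, buy commercial disks. If controls behave but double positives persist, use mCIM and PCR, including OXA-48.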